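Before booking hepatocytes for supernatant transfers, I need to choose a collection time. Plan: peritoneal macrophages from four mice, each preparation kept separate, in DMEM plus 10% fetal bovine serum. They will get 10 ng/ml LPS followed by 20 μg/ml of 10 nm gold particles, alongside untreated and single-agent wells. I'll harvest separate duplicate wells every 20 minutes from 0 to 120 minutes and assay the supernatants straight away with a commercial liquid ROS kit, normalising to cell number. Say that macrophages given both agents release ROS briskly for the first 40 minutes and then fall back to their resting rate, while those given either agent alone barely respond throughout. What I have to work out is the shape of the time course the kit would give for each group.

A supernatant assay responds to oxidant surviving when the probe is added. Superoxide disappears within seconds, leaving mainly hydrogen peroxide, which cells, serum catalase and any pyruvate in the DMEM remove. With 1 mM pyruvate, its half-life is roughly five minutes. A cumulative plateau would require survival for an hour or more, which is unlikely here. The signal should instead follow recent release, at reduced amplitude.

Gold and LPS could conceivably oxidise the probe without cells, while gold could also absorb its light. However, serum coats the particles, and the gold-only wells reveal most such interference. Without macrophage release, these effects would give an offset or steady drift, and would hardly switch off at 40 minutes. Cell-free wells containing both agents would confirm this.

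The combined group should therefore show a transient hump, highest at 20 to 40 minutes and near baseline by roughly 60 to 80 minutes. Untreated and single-agent groups should stay nearly flat at the medium background. Scavenging may make the hump small, so peroxide spike recovery is worth checking before booking. Collection at about 30 to 40 minutes is best, with immediate transfer, since the peroxide will keep decaying on its way to the hepatocytes.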